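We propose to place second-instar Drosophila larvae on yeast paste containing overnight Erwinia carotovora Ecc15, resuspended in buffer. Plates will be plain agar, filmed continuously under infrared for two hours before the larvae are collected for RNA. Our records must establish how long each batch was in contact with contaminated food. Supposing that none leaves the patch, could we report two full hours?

Reviewer's comment: Most readers will worry about larvae slipping away between inspections, but continuous filming covers that.

I paused instead over living cells being kept on a bare support. Cells short of nutrients can do much less than they are capable of, and the quiet result gets mistaken for inability. Here, larvae that would soon abandon Ecc15 on nutrient agar stay put on plain agar, apparently because the bacteria need fresh nutrients to become repellent and yeast paste is insufficient.

That may well happen on these plates. It misleads, however, only when staying is read as indifference, which would require patches rested on nutrient agar first. The applicants ask only where the larvae were, and two hours on the food is two hours whatever the reason. Keep the plain agar, score the films, and report the contact time as proposed.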